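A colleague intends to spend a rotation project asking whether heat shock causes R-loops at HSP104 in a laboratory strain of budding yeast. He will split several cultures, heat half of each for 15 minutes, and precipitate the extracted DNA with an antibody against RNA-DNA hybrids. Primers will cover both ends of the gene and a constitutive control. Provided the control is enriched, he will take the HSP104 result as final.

The weak point is his reliance on that control. This assay, DRIP, detects constitutive hybrids while showing no induction at heat-shocked HSP104. Under the same conditions, crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows increased enrichment. The leading reading is that real hybrids escape DRIP, whether through fragility, shortness or rarity, and the less likely rival is that surplus enzyme gets fixed to very active chromatin without them.

He should use R-ChIP in a design that separates those two readings. It needs FLAG-tagged RNase H1, empty vector and, above all, a tagged version defective in hybrid binding. Empty vector supplies no tagged enzyme, so it cannot expose stray crosslinking.

For each strain, he should compare cells kept at 25 °C with cells given 15 minutes at 37 °C. He should fix at culture temperature in 1% formaldehyde for 10 minutes, quench, sonicate, capture on anti-FLAG agarose and measure percent input.

I recommend approving the project with this change, counting a rise as evidence of hybrids only when it outstrips both controls.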